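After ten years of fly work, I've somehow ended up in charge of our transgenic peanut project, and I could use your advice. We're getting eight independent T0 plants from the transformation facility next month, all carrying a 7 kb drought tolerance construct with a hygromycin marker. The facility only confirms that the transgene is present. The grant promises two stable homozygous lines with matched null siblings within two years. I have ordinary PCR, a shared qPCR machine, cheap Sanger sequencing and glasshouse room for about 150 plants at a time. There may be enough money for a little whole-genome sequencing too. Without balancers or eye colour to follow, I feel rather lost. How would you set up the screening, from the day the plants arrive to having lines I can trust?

I'd pick simple events at T0, identify homozygotes and nulls at T1, and confirm them at T2. Peanut selfs, so you won't need balancers, and at about five months per generation you have time to spare for bulking.

On arrival, check transgene expression and estimate copy number by qPCR against a reference of known dosage. Sample several branches, since T0s can be chimeric. Harvest all eight separately, because seed may be scarce.

While they grow, sequence the best three or four at 15 to 20x to locate insertions and detect backbone or rearrangements. Design junction and empty-site PCRs for each, verified by Sanger. These replace eye colour. Peanut is allotetraploid with very similar subgenomes, so the empty-site primers must be subgenome-specific or homozygotes will look heterozygous. Even primers that read cleanly on wild type can amplify the other subgenome once both target alleles are interrupted. If sequencing is unaffordable, try TAIL-PCR, with qPCR dosage and progeny testing as your fallback.

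Sow about 30 T1 seeds per event, expecting 1:2:1, and keep several homozygotes and nulls from each. Fresh seed can be dormant, so allow for after-ripening or use ethephon. If no homozygotes appear, sequence the apparent hets' empty-site bands. Any matching the other subgenome are probably from homozygotes, so redesign the primers. If all are on target, the insertion may be abnormal, so favour another event.

At T2, confirm that 20 seedlings per homozygote all carry the junction, and that nulls lack both transgene and marker. Recheck expression through T3 to catch silencing, then run drought comparisons using seed produced side by side. Carry three events so you can afford to lose one.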